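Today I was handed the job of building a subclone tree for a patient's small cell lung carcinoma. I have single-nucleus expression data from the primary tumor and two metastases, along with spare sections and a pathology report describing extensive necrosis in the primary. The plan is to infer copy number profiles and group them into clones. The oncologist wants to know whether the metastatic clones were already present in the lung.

My tree can only contain clones that survive filtering. Dying tumor can yield nuclei rich in mitochondrial reads, so my habitual 5% limit could remove a primary clone and make it look unique to the metastases. I will admit nuclei up to about 50% mitochondrial UMIs, cluster them, and check the mitochondria-rich groups for lineage and coherent copy number changes. I will request cleaved caspase-3 staining, keeping supported populations and dropping featureless, low-complexity ones. Since that ceiling is weakly established, I will build trees with and without those nuclei before calling any clone absent.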